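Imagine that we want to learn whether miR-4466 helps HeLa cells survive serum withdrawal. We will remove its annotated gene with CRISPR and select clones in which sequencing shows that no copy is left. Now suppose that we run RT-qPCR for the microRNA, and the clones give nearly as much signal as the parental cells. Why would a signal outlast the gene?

Let's begin with what is established. The miR-4466 gene is annotated on chromosome 6, but the sequence also matches ribosomal DNA, which our cells carry in hundreds of copies. That matching stretch is transcribed in cultured human cells. You could easily miss it, because hg38 leaves most ribosomal DNA out.

Do those repeats make mature miR-4466? They might, but that has not been shown. Their transcripts could simply be paused or quickly destroyed. Nor should you expect every such knockout to keep its signal. Different laboratories reach different results, and miR-1275, which also matches the repeats, loses its RT-qPCR signal when its annotated gene is deleted in MCF-7 cells. You have to examine the cells in front of you.

So first, secure the measurement. Run the parent beside at least two fully deleted, sequence-confirmed clones. Add a spike-in and a blank containing no target, and require the parent to stand well clear of that blank.

Second, and this matters most when signal persists, find out what you are detecting. RT-qPCR can respond to longer fragments as well as the mature microRNA. Sequence the small RNAs, keeping everything down to 16 nucleotides, and see whether the mature form is there. Finding it tells you that it survives, without telling you its origin.

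Third, gather candidates. Search the complete hs1 assembly with the mature sequence. Map raw reads again to the repeats and the annotated gene, without discarding rRNA or multimapping reads. Inspect nascent RNA for ends that match the microRNA. Remember that a read separates the loci only if it reaches beyond their shared sequence.

Then decide. If the controlled measurement falls to blank, take the annotated gene as the main source and use the clones. If abundant mature RNA remains, withhold the word "null" and test the other candidates.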